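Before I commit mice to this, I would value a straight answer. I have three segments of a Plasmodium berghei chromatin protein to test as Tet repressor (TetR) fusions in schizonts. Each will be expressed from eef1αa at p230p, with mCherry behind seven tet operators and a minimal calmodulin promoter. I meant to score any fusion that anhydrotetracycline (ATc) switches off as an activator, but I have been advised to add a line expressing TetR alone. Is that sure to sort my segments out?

It will tell you which segments you can credit, although it cannot prove the others inactive. Build the line.

In the system you describe, TetR with no activation domain can give about as much mCherry as a fusion that ATc shuts off. Other fusions exceed that level, and the drug response does not separate the two kinds. ATc takes the whole protein off the operators, so losing the signal says nothing about which part produced it. Comparing with TetR alone is informative whatever causes the baseline.

1. Make the TetR-only cassette identical to your fusion cassettes except for the segment. This match matters most, so keep the driving promoter and reporter the same and integrate each as a single copy at p230p.
2. Clone all four lines by limiting dilution. Include wild-type parasites for background, a no-operator reporter for promoter leak and a constitutive reporter as a positive control.
3. Give infected mice 0.2 mg/ml ATc in light-protected 5% sucrose water for 36 hours, and keep an untreated group for each line.
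4. Culture the parasites for 14 to 24 hours, with 1 μg/ml ATc for those from treated mice and none for the rest.
5. Purify schizonts on Nycodenz and stain with Hoechst 33342 for 15 minutes.
6. Collect 10,000 events by flow cytometry, gate schizonts on Hoechst and record mean mCherry fluorescence.
7. Across three independent experiments, compare each untreated fusion with untreated TetR alone. The treated samples tell you how well each line switches off.

Output also depends on protein abundance, so a fusion that merely matches TetR alone could be a scarcer protein carrying an active segment. Record any such segment as unproven, and report as activators only those whose fusions significantly exceed the TetR-only line.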